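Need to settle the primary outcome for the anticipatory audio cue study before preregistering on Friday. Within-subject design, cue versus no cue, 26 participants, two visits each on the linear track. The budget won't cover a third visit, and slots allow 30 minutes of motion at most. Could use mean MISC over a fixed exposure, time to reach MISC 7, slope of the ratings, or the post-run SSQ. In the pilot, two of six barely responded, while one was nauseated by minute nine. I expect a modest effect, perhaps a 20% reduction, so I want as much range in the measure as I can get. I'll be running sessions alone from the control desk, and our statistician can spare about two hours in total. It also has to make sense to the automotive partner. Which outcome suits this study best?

I'd use mean MISC over a fixed 30-minute exposure, rated every minute. It captures mild responses, is easy to collect alone, and gives your partner a simple comparison.

Preregister these details:

1. Stop at MISC 5 or higher and carry that rating forward, so early stoppers still count. Slight nausea (6) can become vomiting within seconds, and you're alone at the desk. Stopping earlier is no guarantee, so have people report changes immediately and keep a bag within their reach.
2. Counterbalance order, with visits a week apart at the same time of day.
3. Analyse paired differences, adjusting for order, and report MISC points with a confidence interval.

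Time to MISC 7 would risk vomiting and leave many people without an event, while slopes are unstable in short runs. Keep SSQ as a secondary symptom profile.

With 26 people, you have 80% power for a standardised paired effect of about 0.57, so you could miss a 20% reduction. Screen for carsickness history, since nonresponders cost you the most range.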